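In mixed neuron–glia cultures from rat hippocampus, at least one form of HIV Tat (50 ng/ml for 24 hours) weakens CB1 receptor function at excitatory synapses, yet WIN55,212-2 (WIN) inhibits excitatory currents with essentially the same EC50 and maximum as in untreated cultures. Meanwhile, the endogenous agonist 2-AG becomes about fourfold less potent, and the partial agonist THC loses most of its effect. Depolarization-induced suppression of excitation, little changed at 4 hours, nearly disappears by 24 hours, probably through the same CB1 deficit. Reading the normal WIN curve as proof of intact receptors would make you miss the deficit and look for a fault in 2-AG production instead. Results differ between labs, so check this pattern in your own system.

The likely explanation is that WIN's high efficacy leaves receptors to spare, whereas weaker agonists need more of them. However, simple receptor loss should also shift the WIN curve, and Tat could instead alter CB1 coupling in a way that spares this particular ligand. Whether other high-efficacy agonists miss the deficit is unproven.

By default, test 2-AG and THC before calling CB1 intact. Compare 2-AG curves in treated and control cultures, spanning both EC50 values (roughly 0.4 µM untreated and 1.6 µM treated, with 0.5 Hz stimulation). A single saturating dose could miss the deficit, because high concentrations still inhibit strongly. Also test THC at 0.1–1 µM, stimulating at 0.1 Hz. These comparisons reveal reduced function but do not identify the molecular defect.

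To check whether WIN misleads in your system, compare treated and control sister cultures, all at 0.1 Hz. Use THC at 1 µM, and WIN and 2-AG at concentrations giving half-maximal inhibition in your controls (start near 8 nM and 0.4 µM, respectively). If WIN responses are normal but either of the others is weaker, stop relying on WIN alone and confirm with full curves. If all three agree, whether normal or weakened, WIN is not hiding a deficit under your conditions.

If only 2-AG is weaker, repeat it at 0.2 µM after giving both groups 1 µM JZL184, a monoacylglycerol lipase inhibitor, for 24 hours. A deficit that disappears points to faster breakdown rather than CB1. One that persists, as it does with Tat, argues against breakdown by that enzyme.

In these cultures, Tat spares depolarization-induced suppression of inhibition. It also spares adenosine A1 responses, even to a partial agonist. The pattern is unproven in slices, in vivo and with other Tat variants or other treatments, so include 2-AG and THC there too. Call CB1 function intact only when their responses are also normal.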